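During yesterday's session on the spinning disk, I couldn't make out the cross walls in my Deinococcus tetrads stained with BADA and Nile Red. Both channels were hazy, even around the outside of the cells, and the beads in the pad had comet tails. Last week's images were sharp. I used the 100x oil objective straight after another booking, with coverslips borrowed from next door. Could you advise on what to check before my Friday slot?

Comet tails on the beads point to an optical problem, most likely a bubble or mixed immersion oils left from the previous booking. Try to get fifteen minutes with a bead slide before Friday, and recheck after each step:

1. Clean the objective with lens tissue and the facility's approved solvent, then apply the correct oil, free of bubbles, using a fresh slide. Reset the correction collar if there is one.
2. Compare the borrowed coverslips with your usual No. 1.5 (0.17 mm) ones. The wrong thickness, or two stuck together, causes haze, though usually with symmetrical blur.
3. Seat the stage insert and slide flat, and use an even pad, because a tilted coverslip also produces tails.
4. Remove any DIC prism left in the light path.

The quickest way to separate sample from microscope is a z-stack of the facility's own bead slide after cleaning. If that is sharp but yours is not, the fault is in your coverslip or mount. If it still shows tails and another objective is fine, send the images to the manager, as the 100x may be damaged. A 60x or 63x oil objective of about 1.4 NA should resolve your cross walls on Friday. Look for them in the Nile Red channel, since a BADA pulse can leave D. radiodurans septa dark even with good optics.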